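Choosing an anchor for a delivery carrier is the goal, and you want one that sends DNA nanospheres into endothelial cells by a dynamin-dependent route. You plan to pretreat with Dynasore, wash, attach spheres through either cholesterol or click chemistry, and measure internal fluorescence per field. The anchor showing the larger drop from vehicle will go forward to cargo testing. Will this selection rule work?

The rule can select the wrong anchor. In endothelial cultures, pretreatment can reduce surface signal with either attachment method, for reasons not yet established. Since the amount bound affects the amount taken up, the larger internal drop need not mark the stronger block.

Label exposed spheres before permeabilisation and internal spheres afterwards with a second dye. Count nuclei and measure cell area. For each anchor, normalise both signals per cell and per area, then compare each dye with the corresponding vehicle wells. Keep the incubation buffer identical.

- If cells are depleted or shrunken, reduce the Dynasore or wash more gently, and repeat before ranking.
- If cells are healthy and surface signal holds or rises, use the uptake reduction directly.
- If cells are healthy and surface signal falls, start by trying lower sphere or anchor doses in vehicle wells to reproduce that surface level. Use only the uptake reduction relative to those matched wells.

Rank the anchors on the reductions that pass these checks. If neither retains one, leave their routes unassigned and do not select on dynamin dependence.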